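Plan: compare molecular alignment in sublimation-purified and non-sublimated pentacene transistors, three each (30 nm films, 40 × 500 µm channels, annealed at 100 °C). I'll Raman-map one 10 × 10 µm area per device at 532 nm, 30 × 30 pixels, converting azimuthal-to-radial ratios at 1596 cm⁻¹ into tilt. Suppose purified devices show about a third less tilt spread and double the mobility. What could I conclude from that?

Each map covers 100 µm² of a 20,000 µm² channel, or 0.5%, so could the difference just reflect where I mapped? That would require a patch dominated by a few grains, or a film that varies across the channel with the two groups sampled in different places.

Pentacene grains in a 30 nm evaporated film are typically a few tenths of a micrometre to a few micrometres across, so a patch should include roughly tens to hundreds of them. Deposition and annealing conditions should barely vary over half a millimetre. Growth does differ beside the contacts, but a 10 µm map centred in a 40 µm channel sits 15 µm from either one, and I can use that position throughout.

Any remaining patch-to-patch variation affects both groups and already appears in the scatter between devices. I will therefore calculate one tilt spread per device and compare three against three, since the 900 pixels are not independent replicates. The spread describes variation at the optical resolution, with steps of about 0.33 µm.

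If the reduction of a third is consistent across devices, I can conclude that the purified pentacene gave more uniform molecular tilt and about twice the mobility. That fits better alignment helping charge transport, although it does not say how much of the gain comes from alignment and how much from removing impurity traps. One central map per device is adequate for this comparison.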